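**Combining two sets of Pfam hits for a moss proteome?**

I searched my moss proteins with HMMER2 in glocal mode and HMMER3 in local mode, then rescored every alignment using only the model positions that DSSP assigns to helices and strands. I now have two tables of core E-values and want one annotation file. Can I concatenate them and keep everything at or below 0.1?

**Best answer**

Give each program its own cutoff. You might expect HMMER2's false hits to benefit most from dropping loop penalties, but HMMER3's look more significant. At 0.1, expect roughly four-fifths of its reported wrong-superfamily hits to pass, against half of HMMER2's.

1. Map each SCOP superfamily to all its Pfam models.
2. Search SCOP sequences against your whole library with both programs and rescore identically. Hits to models outside the query's superfamily are negatives.
3. For each program, compute FPR(t) = reported negatives with core E ≤ t / all reported negatives.
4. Choose cutoffs giving equal rates. For 1%, expect around 1e-6 for HMMER2 and 1e-9 for HMMER3. These rest on limited evidence, so trust your own curves.
5. Before filtering the moss hits, pair same-model hits overlapping by at least 90%. Average (1 − FPR) × model coverage over both programs, counting a missing hit as zero.

Check errors and sensitivity on held-out superfamilies. Report counts too, because this FPR is not the fraction of your accepted annotations that are wrong.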